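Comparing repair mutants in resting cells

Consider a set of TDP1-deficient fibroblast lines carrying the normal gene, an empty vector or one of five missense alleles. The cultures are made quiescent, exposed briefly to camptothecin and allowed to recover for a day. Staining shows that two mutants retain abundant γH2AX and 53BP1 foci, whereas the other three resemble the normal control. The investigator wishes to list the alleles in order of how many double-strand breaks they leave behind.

The list must rest on a physical measurement of breaks in every line, above all the three that appear normal. A focus is a cell's signal about damage, and one genotype may lose that signal while its DNA is still broken. A severe allele can then pass for a mild one. Because γH2AX and 53BP1 share a pathway, they can mislead together.

1. Choose a dose that produces clear but unsaturated neutral comet tails, starting from 25 µM camptothecin for one hour.
2. Harvest all seven lines untreated, at washout and after 24 hours without serum, with matched vehicle controls.
3. Embed the cells in agarose and lyse them. Electrophorese for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Score apoptotic-looking comets separately, since death also fragments DNA.
4. For each of at least three independent experiments, calculate E(t) = treated mean tail moment − control mean tail moment, where t is hours after washout. Rank by E(24), leaving indistinguishable lines tied, and give E(24)/E(0) as the fraction remaining.
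5. Count foci at the same dose and times, adding earlier points for kinetics. Call their decline clearance until repair has been shown physically.
6. Resolve conflicts by premature chromosome condensation. Fuse recovered cells with mitotic cells at about five to one in 50% polyethylene glycol, and incubate with demecolcine for one hour at 37 °C. Spread, stain with Giemsa and count fragments above untreated levels.

When tails and fragments outlast the foci, report unrepaired breaks that foci fail to detect. Judge inactive alleles against empty vector, since an inactive protein may block backup repair.

Reversed rankings are documented only narrowly, and faulty signaling is an unproven explanation, so check that unequal expression does not account for the order. Foci remain useful in validated genotypes and for damage too slight for comets, where a missing tail does not prove complete repair.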